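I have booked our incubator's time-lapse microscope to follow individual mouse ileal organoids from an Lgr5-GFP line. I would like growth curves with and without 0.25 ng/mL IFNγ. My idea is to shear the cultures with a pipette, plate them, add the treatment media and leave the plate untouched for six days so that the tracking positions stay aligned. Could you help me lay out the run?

You will need to pause for medium changes, above all so that IFNγ stays out of the first feed. Your dose reduces establishment in newly sheared fragments, but not in those that have had 90 minutes to recover. Your movies would show lost organoids that you might blame on growth inhibition. Vehicle wells cannot correct this, since they never experience injury and cytokine together.

1. Pool the fragments, note the time of shearing and plate about 100 per 30 µL Matrigel dome.
2. When the gel has set, add 500 µL of EGF, Noggin and R-spondin medium (ENR) without cytokine to every well.
3. Image for 24 hours, which comfortably exceeds the 90-minute minimum. Count the established organoids and use their areas as baselines.
4. On day 1, change to IFNγ or vehicle, with the same delay for all wells. Refresh on day 3, checking alignment whenever you reseat the plate.
5. On day 5, return to plain ENR. IFNγ stimulates proliferation at first, but five days of it can reduce Lgr5-positive cells. Four days is a practical choice with no guarantee, so watch your reporter.
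6. On day 6, divide each organoid's area by its baseline to describe growth. Report organoid number separately, since it mostly reflects survival.
7. On day 7, split all wells at one ratio. Count on day 10 and divide treated by vehicle counts for relative growth.

The recovery interval rests on work from a single laboratory, so pilot it before your booking. Include wells given IFNγ or vehicle at plating alongside the delayed pair, and calculate viable organoids per fragment seeded. A deficit only with immediate IFNγ indicates injury-dependent toxicity. If the delayed wells suffer too, wait longer or use less.

Unchanged counts in complete ENR are plausible. To look for growth support, add treated and vehicle wells that lack EGF and contain an EGF-neutralizing antibody.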